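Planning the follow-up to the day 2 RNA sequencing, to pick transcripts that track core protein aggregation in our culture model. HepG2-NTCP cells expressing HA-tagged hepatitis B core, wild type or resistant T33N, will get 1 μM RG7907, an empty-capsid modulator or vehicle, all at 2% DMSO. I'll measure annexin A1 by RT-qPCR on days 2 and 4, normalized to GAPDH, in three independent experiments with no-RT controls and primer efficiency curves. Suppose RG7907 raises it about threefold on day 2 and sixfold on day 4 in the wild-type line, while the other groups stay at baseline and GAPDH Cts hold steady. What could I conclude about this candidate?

Annexin A1 would be a good candidate marker of the response to core aggregation in this model, with induction growing from day 2 to day 4.

The flat T33N response argues that induction requires drug-sensitive core, and the flat empty-capsid modulator response points to aggregation specifically. Although 2% DMSO can alter HepG2 transcription, every group shares it, so it cannot explain this pattern. Steady GAPDH supports the normalization, and threefold and sixfold changes, roughly 1.6 and 2.6 cycles, comfortably exceed ordinary qPCR noise. Carry it forward as a transcript that tracks aggregation, directly or through the resulting cell stress, without assigning it a causal role.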